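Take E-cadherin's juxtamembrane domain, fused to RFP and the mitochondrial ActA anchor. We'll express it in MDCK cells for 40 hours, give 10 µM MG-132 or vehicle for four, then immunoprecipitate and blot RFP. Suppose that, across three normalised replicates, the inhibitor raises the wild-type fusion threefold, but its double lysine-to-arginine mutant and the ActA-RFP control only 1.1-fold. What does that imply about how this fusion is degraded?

Let's see what turnover a threefold rise requires. If synthesis continues and degradation stops, a steady-state pool grows by a factor of 1 + kt. Tripling in four hours gives k of roughly 0.5 per hour, a half-life of about 1.4 hours, or less if inhibition is partial. That is reasonable for a ubiquitinated protein, and 40 hours is ample to reach steady state. A 1.1-fold rise suggests much slower inhibitor-sensitive turnover, while the flat ActA-RFP control argues against effects on the promoter, tag or anchor.

Could the beads be saturating, hiding a rise in the more stable constructs? Roughly a million expressing cells with 100,000 to a million copies each give 0.2–2 pmol, whereas a few micrograms of antibody offer tens of picomoles of nominal sites. Saturation is unlikely, and blotting the unbound fraction would confirm that.

We might also worry that a fragment on mitochondria behaves differently from intact E-cadherin, which undergoes endocytosis and lysosomal degradation. That limits extrapolation, but our question concerns the fusion itself. All three constructs share the anchor, and the domain faces the cytosol, within reach of ubiquitin ligases and proteasomes.

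So we conclude that the fusion is turned over rapidly, most likely by the proteasome, in a way that requires the juxtamembrane domain and one or both lysines. The simplest reading is that those lysines accept ubiquitin, although they could instead help recruit the ligase. We would expect higher basal levels of the mutant and less ubiquitin on it in a denaturing immunoprecipitation.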